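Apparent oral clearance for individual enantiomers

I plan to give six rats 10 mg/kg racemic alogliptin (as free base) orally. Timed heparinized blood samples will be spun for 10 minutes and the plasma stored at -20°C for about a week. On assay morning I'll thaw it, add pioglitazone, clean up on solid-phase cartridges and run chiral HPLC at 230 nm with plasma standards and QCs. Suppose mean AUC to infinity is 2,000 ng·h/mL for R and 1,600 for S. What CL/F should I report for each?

I'll follow an alogliptin molecule from the gavage tube. It arrives with an equal number of its mirror images, so each enantiomer's dose is 5 mg/kg, with no salt correction. Could it switch hands during its hours in the rat? Its stereocentre is an amine-bearing piperidine carbon with no adjacent carbonyl to loosen the hydrogen, so inversion sufficient to distort either AUC is unlikely.

Once drawn, it spends minutes in blood and the centrifuge, a week frozen, and perhaps a few hours thawing, passing through the cartridge and awaiting injection. Could it decay along the way? A 20% loss would inflate clearance by 25%, and fresh standards wouldn't correct that. But it offers plasma esterases no ester, its aromatic nitrile and uracil ring are robust under these mild conditions, and it thaws only once. I expect it to reach the detector intact, with any loss within assay error. Pioglitazone joins it only in the tube, so cannot affect its clearance.

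I therefore divide 5,000,000 ng/kg by each AUC and report CL/F of about 2.5 L/h/kg for R and 3.1 L/h/kg for S. For the final table I'd average the six individual dose/AUC values, which will come out slightly higher.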